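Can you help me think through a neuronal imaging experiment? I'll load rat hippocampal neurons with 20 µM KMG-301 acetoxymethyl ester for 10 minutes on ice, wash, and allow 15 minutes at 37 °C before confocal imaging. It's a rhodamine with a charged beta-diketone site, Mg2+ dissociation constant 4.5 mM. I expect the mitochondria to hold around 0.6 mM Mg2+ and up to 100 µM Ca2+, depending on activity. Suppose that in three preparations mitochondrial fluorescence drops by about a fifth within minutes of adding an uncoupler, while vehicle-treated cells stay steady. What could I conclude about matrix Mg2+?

Your uncoupled cells differ from the vehicle cells in matrix Ca2+, pH and membrane potential as well as Mg2+, and the comparison cancels none of those.

Calcium is the obvious worry, since uncoupling releases it. However, charged beta-diketones bind Ca2+ weakly, with dissociation constants of roughly several millimolar or more. At 0.6 mM, Mg2+ occupies about 12% of your probe, whereas even 100 µM Ca2+ would occupy roughly 1–2%. Losing all of that would fall short of your drop even if the calcium complex were equally bright, and resting neurons will hold far less.

The matrix will also acidify towards pH 7, but the binding site should stay deprotonated and the rhodamine should change little. Loss of potential could release residual ester, but the hydrolysed probe is poorly permeant and should largely stay put over a few minutes. Neither is likely to remove a fifth of the signal.

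You can reasonably conclude that uncoupling lowers free matrix Mg2+. If fluorescence were proportional to occupancy, the change would be roughly from 0.6 to 0.47 mM, and any fluorescence from unbound dye would make the true fall larger. Report the direction confidently, and treat the concentration as an estimate until you calibrate.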